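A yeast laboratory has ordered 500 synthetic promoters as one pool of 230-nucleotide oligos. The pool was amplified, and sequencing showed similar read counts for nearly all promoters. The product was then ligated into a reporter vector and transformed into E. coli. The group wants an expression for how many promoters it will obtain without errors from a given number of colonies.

The read counts were taken before ligation, transformation and plating, which can severely reshape abundances even among equal-length inserts.

Let a promoter have amplicon frequency a and relative colony yield w. Its frequency on the plates is p = a·w / Σ(a·w), summing over promoters. A pick is pure and readable with probability u, and error-free with probability q. Each pick therefore delivers that promoter with probability u·p·q, and N independent picks all miss with probability (1 − u·p·q)^N. The expected number recovered is

Σ[1 − (1 − u·p·q)^N].

Substituting a for p assumes that every w is equal. That best case can overstate coverage by tens of percentage points. When p is nearly zero, its term barely rises with any affordable N.

Since w is unknown, measure p. Scrape plates holding far more colonies than you will pick, sequence their plasmids with minimal amplification, and give undetected promoters zero. Estimate u and q from individually sequenced clones. Pick from reserved plates of that transformation, and reclone or resynthesize the promoters that remain out of reach.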